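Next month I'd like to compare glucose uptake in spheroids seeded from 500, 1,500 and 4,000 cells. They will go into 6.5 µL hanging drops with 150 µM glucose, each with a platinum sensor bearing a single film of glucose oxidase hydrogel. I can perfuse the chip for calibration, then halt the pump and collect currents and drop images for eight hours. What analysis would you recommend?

The usual analysis divides current by the perfusion calibration slope, and here that overestimates glucose and underestimates uptake. With the pump halted, hydrogen peroxide from the enzyme builds up and needs hours to disappear. Expect an empty drop's current to climb by around half, with evaporation adding more.

Start by finding out how strongly your chip is affected, since some static systems show little of this. Run eight-hour drops without tissue at your intended volume and concentration, each with an electrode coated in enzyme-free gel. Simple calibration is acceptable if that electrode's current is small beside the glucose signal and the volume-corrected reading is accurate. Repeat both controls in every experiment.

If the peroxide signal is sizable, your first option is to treat it as a second species:

1. Measure the slope S under perfusion before and after the run to detect fading sensitivity.
2. Obtain V(t) = V0 − E·t from the images, subtract background from the current, and form y = I·V(t)/V0.
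3. Fit y = a·exp(−kP·t) + c·exp(−k·t), taking the drop as well mixed, the sensor as linear and uptake as first order.
4. Pencil in the faster rate as glucose depletion, k. Compare the other, kP, with the decay of peroxide alone, bearing in mind that tissue might alter clearance.
5. Set aside any fit with complex exponents. An early rise can produce them, and they leave depletion and clearance entangled.
6. Estimate the enzyme's share as kE ≈ S/(F·V0), where F is Faraday's constant, if the film collects half its peroxide.
7. Compute C(t) = C0·exp(−k·t)·V0/V(t) and uptake = (k − kE)·C(t)·V(t).

Larger spheroids give a steeper decline, in all likelihood through higher glucose demand, though transport lags or peroxide breakdown by cells could play a part. Sacrifice spare drops from each size group at a few times for a separate glucose assay. Wherever it contradicts the fit, base your size comparison on the assay.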